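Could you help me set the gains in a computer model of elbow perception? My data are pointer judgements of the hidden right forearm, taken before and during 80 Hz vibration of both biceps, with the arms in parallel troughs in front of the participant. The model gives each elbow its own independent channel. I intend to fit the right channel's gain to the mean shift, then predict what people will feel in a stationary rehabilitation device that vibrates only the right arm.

Hold off on fitting, because that gain would probably underpredict the device's effect. Although participants reported only the right forearm, vibration of a parallel left arm cuts the extension illusion by around a fifth, or 2–3°. Independent channels would mistake this for low right-arm sensitivity.

Collect calibration data with the right biceps always vibrated and the left vibrator either on or off. Do this with parallel forearms and with the left turned outward about 90° at unchanged elevation, randomising at least three repeats of each combination. Begin trials with a three-second contraction of both arms' flexors at 30–50% effort, at the test angle, and rest between trials until baselines recover.

With angles measured above horizontal, compute each illusion as baseline minus vibrated judgement. Fit the device prediction to the right-only trials. Then estimate a separate coupling term for each posture as the right-only illusion minus the two-arm illusion. It should be near zero with the arm turned out.

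Avoid simply scaling up your old data, since the expected reduction is only a rough guide. Intermediate postures need their own measurements, as the alignment required is unknown.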